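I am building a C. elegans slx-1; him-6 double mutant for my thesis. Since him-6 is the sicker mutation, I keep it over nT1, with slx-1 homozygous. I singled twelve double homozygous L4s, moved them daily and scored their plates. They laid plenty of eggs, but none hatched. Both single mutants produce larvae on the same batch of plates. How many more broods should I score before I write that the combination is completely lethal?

More broods will not settle it, because all your mothers come from the same stock. The parental balancer can affect the apparent viability of homozygotes that no longer carry it. Expect no viable progeny from slx-1; him-6 derived from him-6/nT1, but about 15–20% when slx-1 is balanced over hT2. The same goes for mus-81; him-6. Rebuilding the strain is your most useful next step.

1. Outcross both mutations at least four times.
2. Make slx-1/hT2; him-6, using GFP-marked hT2 and keeping him-6 homozygous. Freeze it early, because him-6 destabilizes the genome.
3. Pick non-green L4 hermaphrodites from green mothers. Use only these first-generation homozygotes, since viability fluctuates later.
4. Score their broods, and divide hatched eggs by eggs laid.
5. Compare that fraction with the product of the single-mutant viabilities. With roughly 0.84 for slx-1 and 0.43 for him-6, independence predicts about 36%, so 15–20% means a synthetic reduction in viability.
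6. Separately, try to grow the double homozygotes without a balancer for several generations, and genotype the survivors. A continuing line is direct evidence against complete lethality.
7. Repeat with a second allele to make a background suppressor less likely.

If the routes disagree, report both and favor the one supported by propagation and the second allele. For this genotype, those checks support hT2. If you still get nothing, you can also recover homozygotes from unbalanced heterozygotes by genotyping.

For now, write: "No eggs hatched from double homozygotes derived from our nT1 stock, and the balancer may contribute to this result."

The cause is unknown, direct comparisons are scarce, and genetic background has not been fully excluded. Do not assume that nT1 distorts every genotype or that hT2 is always neutral. Some zeros also hold up, as slx-4; him-6 consistently gives no viable progeny.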